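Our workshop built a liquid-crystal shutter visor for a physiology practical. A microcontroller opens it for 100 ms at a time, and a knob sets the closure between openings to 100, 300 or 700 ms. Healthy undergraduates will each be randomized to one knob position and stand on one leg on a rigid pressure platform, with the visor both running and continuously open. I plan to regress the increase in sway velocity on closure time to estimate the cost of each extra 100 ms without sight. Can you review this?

Replace the regression slope with a comparison of three categorical arms. Your knob alters the shutter's rhythm along with the amount of vision, just as many commercial strobe goggles do. With times in milliseconds, closure/(100 + closure) gives 50%, 75% and 87.5% occlusion, while 1000/(100 + closure) gives 5, 2.5 and 1.25 Hz. Randomizing students cannot untangle those properties.

Your first position is probably already near the point where healthy sway stops climbing in this stance. Expect a sizeable increase in every arm and small differences among them. A flat slope could then persuade the class that losing sight costs nothing.

Compute 100 × (running − open) / open for each student, alternating which trial comes first. Report each arm's mean and the pairwise differences with confidence intervals.

Because the visor is homemade and its longest closure is quite extreme, try all positions beforehand alongside eyes-open and eyes-closed stance. For a true occlusion series, reprogram it to keep a 200 ms cycle and vary the closed share, including values below half.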